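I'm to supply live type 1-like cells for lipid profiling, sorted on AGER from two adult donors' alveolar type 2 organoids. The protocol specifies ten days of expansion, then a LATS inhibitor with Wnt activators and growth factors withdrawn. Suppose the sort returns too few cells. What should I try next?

I'd be tempted to induce harder, but this already combines two strong pushes, and yields often turn downwards when a process is overdriven. In yeast, overproducing the receptor that sends a protein for destruction can leave more of that protein, possibly because the excess separates partners it should join.

My equivalent excess is withdrawal on top of inhibition. For reasons unknown, it can make organoids unhealthy and hard to dissociate intact. I could mistake destroyed cells for failed differentiation.

So I'll keep the expansion medium complete, as AGER doesn't need withdrawal, and start with 10 µM TRULI for seven days. I'll allow up to thirty minutes in TrypLE, checking every four. Expecting a mixed, mostly transitional culture, I'll judge it by live AGER-positive singlets per dome.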